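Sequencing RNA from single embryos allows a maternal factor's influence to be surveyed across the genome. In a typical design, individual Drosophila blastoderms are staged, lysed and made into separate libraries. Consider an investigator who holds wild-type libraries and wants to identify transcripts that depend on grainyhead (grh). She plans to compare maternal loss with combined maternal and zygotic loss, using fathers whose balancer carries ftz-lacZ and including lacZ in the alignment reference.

Each library contains RNA deposited by the mother's germline and RNA transcribed by the embryo. Because grh homozygotes die, removing the deposited product requires mutant germline clones in a heterozygous female. Conventional ovoD selection is unavailable here, as the common 2R ovoD chromosome does not survive over grh alleles. This suggests, without proving, that the transgene interrupts grh.

Use fluorescence to recognize the clones' offspring. Induce recombination in hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae with 37°C treatments of one to two hours on two consecutive days. Cross the adult virgins to males lacking GFP. Before lysis, transfer GFP-negative embryos individually to tubes, discarding the fluorescent majority, whose germlines retained functional grh. Untreated females should give essentially no negatives.

Do not label a library zygotically null merely because it lacks lacZ reads. Without maternal grh, ftz-lacZ stripes may be missing from balancer carriers, possibly through reduced transcription, which would affect sequencing too. Check that roughly half the clone-derived libraries contain the reporter. Otherwise, use an independently validated marker or analyze the samples with zygotic genotype unspecified.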